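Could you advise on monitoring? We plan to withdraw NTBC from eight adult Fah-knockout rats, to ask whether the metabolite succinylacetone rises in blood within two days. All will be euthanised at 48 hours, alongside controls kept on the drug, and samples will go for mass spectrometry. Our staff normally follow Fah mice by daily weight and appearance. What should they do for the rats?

Whenever a monitoring habit changes species, I ask whether it assumes the first animal's pace of illness. In these rats, weight is a poor guide to liver damage, and waiting for it to fall tends to delay rescue, probably because the practice was built around slower-declining mice. Long transplant experiments therefore need a timetable, with 7 days at 0.2 mg/L NTBC followed by 4 at 5 mg/L.

Your rats may likewise develop damage that the balance misses. However, that cannot change your answer. Every animal is sampled at 48 hours, well short of the roughly ten-day median survival. Weight determines neither the length of withdrawal nor the result, which you measure directly.

Use your ordinary daily weights, clinical checks and humane endpoints, and collect the blood as planned.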